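Exon arrays are supposed to find splicing changes by discounting each gene's overall change from those of its pieces. I read that mismatched algorithms overstate the gene's change, probably by favouring bright probes, so unaffected pieces seem skipped or added.

My other reading concerned urine, where dividing by osmolality should remove the effect of drinking. A noise floor doesn't dilute, though, so division turns it into an increase. Both methods need two quantities to move together, and fail when they don't.

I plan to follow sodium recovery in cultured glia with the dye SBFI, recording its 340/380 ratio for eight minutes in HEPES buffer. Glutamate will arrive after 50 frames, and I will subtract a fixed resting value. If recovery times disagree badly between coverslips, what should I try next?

I too am expecting two signals to track each other, and any divergence will be counted as a response. My 380 nm channel matches the gene estimate and the osmolality. A sagging ratio would shorten recovery on one coverslip, while a climbing one would lengthen it on another, mimicking biological variation.

Fura-2's ratio is known to drift through unequal fading. With SBFI I only suspect it, so I'll inspect unstimulated recordings. If they drift, I'll fit D(t) = a·exp(−bt) to each experiment's pre-glutamate frames, allowing either sign, and exclude the end, where sodium, like calcium, may remain raised. After extrapolating and multiplying by D(0)/D(t), unstimulated traces should be flat. Only then will I refit recovery.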